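Different molecules that coincide on one measurement tend to be recorded as whichever was expected.

Counting antiviral silencing RNAs by length in LCMV-infected tissue can include other fragments, probably from the ends of viral messages. An extra G at the start of these fragments gives them away, but only when their sequences are examined.

Similarly, boosting precursor supply in leaves engineered to make taxadiene can raise a host compound that almost coincides with it in gas chromatography. Yield seems to climb until full mass spectra are inspected.

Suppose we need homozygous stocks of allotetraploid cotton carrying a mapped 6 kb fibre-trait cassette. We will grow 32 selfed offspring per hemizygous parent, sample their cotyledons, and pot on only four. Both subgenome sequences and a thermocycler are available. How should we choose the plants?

A flanking PCR's band length is as ambiguous as read length or elution time, because the other subgenome's copy can match it. Primers that read cleanly on wild type may amplify that homeolog once both targets are interrupted, disguising homozygotes as hemizygotes. Sequence supplies the second measurement.

1. Design junction and flanking reactions. End the flanking primers on subgenome-specific bases, with diagnostic differences between them.
2. Sequence the flanking product from two-band offspring themselves.
3. If it is the homeolog, redesign the primers. Keep carriers that lose the band while hemizygous siblings retain it.
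4. If it is on target and twelve or more carriers include no homozygote, suspect an abnormal insertion and prefer another event.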